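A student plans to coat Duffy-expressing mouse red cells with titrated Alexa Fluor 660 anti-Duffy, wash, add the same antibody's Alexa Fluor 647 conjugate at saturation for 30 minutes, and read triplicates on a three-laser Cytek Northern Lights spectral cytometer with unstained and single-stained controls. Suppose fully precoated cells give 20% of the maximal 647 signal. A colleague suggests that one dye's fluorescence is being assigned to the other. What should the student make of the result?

Your colleague's suggestion is reasonable to consider, since both dyes are excited by the red laser and their emissions overlap considerably. However, Alexa Fluor 660 peaks roughly 20 to 25 nm further into the red, and the Northern Lights samples that region with several detectors. With good single-stained controls, it can separate them. The overlap mainly broadens the unmixed populations without shifting their centres. Creating a fifth of the maximal 647 signal would take a badly mismatched reference or detector saturation, and either should be evident in your controls. Fully coated cells stained with 660 alone should have an unmixed 647 median close to that of unstained cells.

Real binding is much easier to explain. Washing removes the free 660 antibody, and any site vacated afterwards is captured by the excess 647 conjugate. Replacing 20% in 30 minutes requires a dissociation half-life of roughly 90 minutes, which is unremarkable for an antibody. Slightly incomplete precoating would add to this.

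You should read the 20% as most likely real 647 antibody binding to sites that were free or became free during washing and staining. Confirm that the 660-only tube sits near zero in the 647 channel, and dye misassignment can be set aside. To identify the source, shorten or chill the second incubation: exchange should decline, whereas initially vacant sites should still fill quickly. Precoating with unlabelled antibody should also leave a residual signal with no second dye present.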